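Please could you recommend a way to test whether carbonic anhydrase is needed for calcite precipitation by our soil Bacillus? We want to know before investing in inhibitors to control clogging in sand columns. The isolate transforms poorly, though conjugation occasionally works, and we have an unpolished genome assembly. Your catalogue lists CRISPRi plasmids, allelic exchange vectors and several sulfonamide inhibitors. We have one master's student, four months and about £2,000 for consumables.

I'd start with the sulfonamides, backed by an enzyme assay. They test what you ultimately care about, and genetics in this isolate could consume all four months.

First search the assembly by protein similarity for carbonic anhydrases, since there may be several, and for urease. If your medium contains urea, ureolysis may drive precipitation, so try omitting it.

Next, test ethoxzolamide and acetazolamide at roughly 1, 10, 100 and 500 µM, solubility permitting, in triplicate cultures with about 25 mM calcium. Include solvent and sterile controls, and follow dissolved calcium, pH and viable counts for a week. Use plate counts because calcite distorts optical density. Confirm inhibition in lysates with an ice-cold CO2 hydration assay, using bovine enzyme as a positive control.

Less calcite with unchanged growth supports a role, especially if bicarbonate at matched pH or a relatively inhibitor-resistant enzyme restores it. Less calcite with poorer growth is ambiguous, as many bacteria need carbonic anhydrase to grow in air. Unchanged precipitation argues against investing, provided washed, treated cells show that the inhibitor got in. If there are several copies, one that adds little to lysate activity could escape inhibition and still drive precipitation. That may not apply to your isolate, so check the inhibitors against each copy expressed in E. coli before ruling out the whole family.

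Spend the last six weeks on small replicated sand columns, measuring flow and acid-soluble calcium, since biomass alone can clog them. If the results justify genetic proof, try conjugative CRISPRi next, resequencing each copy before designing guides. Allelic exchange is only worthwhile once conjugation is reliable.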